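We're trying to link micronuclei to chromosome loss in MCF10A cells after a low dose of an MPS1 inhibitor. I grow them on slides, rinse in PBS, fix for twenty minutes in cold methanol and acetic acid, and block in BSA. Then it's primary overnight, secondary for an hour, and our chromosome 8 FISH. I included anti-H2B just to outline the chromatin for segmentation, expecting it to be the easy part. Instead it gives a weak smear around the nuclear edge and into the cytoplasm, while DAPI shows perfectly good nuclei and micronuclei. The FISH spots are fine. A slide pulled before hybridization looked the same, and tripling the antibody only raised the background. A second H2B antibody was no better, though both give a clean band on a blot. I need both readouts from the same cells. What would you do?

Stain before the acid. Methanol/acetic acid extracts and displaces histones while leaving DNA in place, which explains the H2B smear alongside good DAPI and FISH, but completed staining can survive it.

Fix in methanol for 5 minutes at −20°C, apply both antibodies at your original dilutions, then do your usual acid fixation and FISH without pepsin. Results vary between labs and heat denaturation may weaken the signal, so check that H2B follows DAPI before and after FISH.

Failing that, use 4% formaldehyde, then 0.5% Triton X-100, for 10 minutes each. Stain, post-fix for 10 minutes, and denature for 5 minutes at 78 to 80°C in formamide mix. If FISH still weakens H2B, image it first and relocate the cells afterwards.

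If H2B is only for outlines, though, I'd drop it and segment on DAPI, which makes your existing slides usable. Use a separate, lower threshold for dim micronuclei, and score their chromosome 8 spots together with the parent nucleus.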